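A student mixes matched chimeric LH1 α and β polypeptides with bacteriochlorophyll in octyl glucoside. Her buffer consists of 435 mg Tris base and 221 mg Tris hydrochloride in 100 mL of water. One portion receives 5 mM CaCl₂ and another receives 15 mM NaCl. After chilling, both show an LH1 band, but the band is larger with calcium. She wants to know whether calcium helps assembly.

Most people would compare LH1 relative to free pigment, and here that is right. Each band reflects assembly under the influence of both calcium and background salt. An ionic strength near 0.06 M can erase weak calcium-free assembly, making calcium seem essential, so isolating its effect requires low, matched values.

From I = ½Σcz², with molar concentration c and charge z, her buffer contributes about 0.015 M. CaCl₂ adds ½(0.005 × 4 + 0.010) = 0.015 M, as does her NaCl. The portions are matched, and both assemble. She can divide their yields and report that enhancement at about 0.03 M.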